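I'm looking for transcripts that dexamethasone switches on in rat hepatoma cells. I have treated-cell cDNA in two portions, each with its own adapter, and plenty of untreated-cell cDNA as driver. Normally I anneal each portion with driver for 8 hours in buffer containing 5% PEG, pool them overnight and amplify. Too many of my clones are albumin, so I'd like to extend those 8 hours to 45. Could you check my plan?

Use 45 hours only if you also raise PEG to 15% when you pool. The long incubation removes more shared cDNA, but leaves annealing nearly stalled. Amplifiable hybrids, which carry both adapters, must still form after pooling, and extra PEG drives this by effectively concentrating the remaining strands. At a constant 5%, going beyond roughly 18 hours can leave you with no library at all.

Pool without denaturing, add 2.5 µl of 55% PEG per 10 µl, and incubate for 24 hours at 68 °C. If you cannot add PEG, stay at 8 hours.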